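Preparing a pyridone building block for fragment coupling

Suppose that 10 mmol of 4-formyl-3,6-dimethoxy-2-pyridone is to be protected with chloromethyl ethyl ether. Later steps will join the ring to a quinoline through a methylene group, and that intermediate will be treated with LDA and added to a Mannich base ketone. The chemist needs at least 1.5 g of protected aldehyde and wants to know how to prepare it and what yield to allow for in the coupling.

The decisive choice is which atom receives the protecting group. A silver salt in a non-polar solvent normally directs pyridone alkylation to oxygen, and remains the starting point for ordinary alkyl halides. With this aldehyde and chloromethyl ethyl ether, however, silver carbonate in benzene gives exclusively the N-isomer, whose quinoline-linked derivative fails in the ketone addition. The reason for that failure is unproven.

Merely omitting the silver is not enough. With diisopropylethylamine (DIPEA) alone, benzene still gives almost entirely N-alkylation, and dichloromethane favours nitrogen by roughly 4:1. DMF reverses the ratio to roughly 4:1 for oxygen, although how it does so is unsettled.

Run steps 1 to 5 on a small portion first, scaling the quantities down accordingly.

1. Dissolve the pyridone (1.83 g, 10 mmol) in 33 mL of dry DMF.
2. Add DIPEA (3.5 mL, 20 mmol), followed by chloromethyl ethyl ether (2.8 mL, 30 mmol). Use a fume hood and the precautions required for a volatile carcinogen.
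3. Allow 3 hours of stirring at room temperature, then quench with aqueous bicarbonate, extract, wash out the DMF, dry and concentrate.
4. Chromatograph on silica in 9:1 hexanes/ethyl acetate. Expect about 70% of the O-ether, or 1.7 g.
5. Assign the product by carbon NMR or HSQC. The methylene between the two oxygens resonates near 91 ppm. A signal around 71–78 ppm in its place suggests the N-isomer, which HMBC can confirm.
6. After building the quinoline-linked intermediate, treat it with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes. Add the ketone and allow 5 hours. Plan on a yield near 60%.

A wine-purple colour on lithiation does not promise coupling, since the N-isomer may show it too. Secure the right isomer at the outset by protecting with DIPEA in silver-free DMF and advancing the purified O-ether.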